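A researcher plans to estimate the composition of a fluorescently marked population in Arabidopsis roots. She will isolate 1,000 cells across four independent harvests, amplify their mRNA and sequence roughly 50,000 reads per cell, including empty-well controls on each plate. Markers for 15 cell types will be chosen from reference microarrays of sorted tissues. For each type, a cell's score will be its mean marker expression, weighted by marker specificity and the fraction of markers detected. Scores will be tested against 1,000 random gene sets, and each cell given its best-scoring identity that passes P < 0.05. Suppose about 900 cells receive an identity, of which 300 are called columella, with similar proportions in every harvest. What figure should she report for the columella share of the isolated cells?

What this score responds to is marker RNA in a well, so I first ask whether sparse sampling could hide it. Individual transcripts will drop out at 50,000 reads, but each score pools many markers, and 90% of cells receive an identity. Dropout should mainly weaken calls, and is unlikely to turn hundreds of other cells into columella.

What else could supply that RNA? Broken cells could, but contamination sufficient to win 300 calls should show in the empty wells. Neighbouring root cap cells share some expression, although specificity weighting and taking the best score should limit that confusion.

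What would I see with no columella at all? Fifteen independent tests at 0.05 could give roughly 54% of pure-noise cells some identity, so passing is weak evidence by itself. However, a reasonably calibrated columella test would pass only about 50 of 1,000 by chance, and fewer would have it as their best score. That falls far short of 300.

Assuming clean empty wells, I would report about 30% of the isolated cells as columella (300 of 1,000), with 10% unassigned. The 33% figure applies only to identified cells. Neither necessarily describes the intact root, since isolation can favour some cell types.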